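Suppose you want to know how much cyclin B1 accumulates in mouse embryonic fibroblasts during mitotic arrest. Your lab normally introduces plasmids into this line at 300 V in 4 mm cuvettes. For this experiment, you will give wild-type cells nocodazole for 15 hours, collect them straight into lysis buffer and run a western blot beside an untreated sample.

When does nocodazole pretreatment call for a changed protocol?

It does when electroporation follows. A 300 V pulse with a large plasmid kills most pretreated cells of at least one mouse fibroblast line. Because labs report different outcomes, you would start at 250 V, test it against 300 V and keep whichever gave more live transfected cells.

Does that concern these samples?

No. They go directly from drug to lysis buffer and never receive a pulse.

How should you proceed?

Collect floating and attached cells, load equal protein and run the blot as usual.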